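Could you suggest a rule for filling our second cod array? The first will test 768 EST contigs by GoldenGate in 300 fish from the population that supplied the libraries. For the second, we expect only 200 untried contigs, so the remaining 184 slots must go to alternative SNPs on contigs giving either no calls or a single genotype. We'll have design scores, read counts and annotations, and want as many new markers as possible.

Many would worry about overlooking alleles in too small a sample, but 300 fish from the discovery population will reveal any usefully common one.

The more important feature is that you are giving second chances after two different kinds of disappointment. Whether trouble recurs depends on what the new attempt shares with the old. A fault confined to one attempt gets left behind, whereas a fault in the underlying information comes along.

Moving along a contig gives you new oligos, and so probably escapes whatever prevented the calls. It doesn't give you a new alignment. If miscalled reads or a rare haplotype produced the first invariant site, they probably lie behind others. A design score won't reveal this, so ranking on it would buy many assays that work beautifully and show every cod to be identical.

Expect a monomorphic history to count heavily against a contig, and a failed assay to count very little. Although the evidence is limited, retried failures yield about as well as untried contigs, and around 1.5 times as well as retried monomorphic ones. Across 184 slots, that would mean roughly 100 markers instead of 65.

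Take your 200 untried contigs, then fill the rest from the no-call group, at positions clear of the original oligo sites. Where you have a choice, favour more than two minor-allele reads, ideally from different fish, a sensible but untested filter that will favour common alleles. Use single-genotype contigs only for slots still empty.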